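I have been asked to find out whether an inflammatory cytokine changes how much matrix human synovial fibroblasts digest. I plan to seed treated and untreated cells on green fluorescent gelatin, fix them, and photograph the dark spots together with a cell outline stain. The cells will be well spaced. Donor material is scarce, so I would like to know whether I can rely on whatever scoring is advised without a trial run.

I should count spots beneath cells and spots in open gelatin separately, with a cell-free coverslip as a blank. In one mouse melanoma line, the distant count can shift tenfold while the count beneath each degrading cell barely moves. Under-cell scoring misses that shift, and pooling hides the difference.

I will plate equal numbers, leave open gelatin, and incubate both groups and the blank for the same time. After thresholding the cell stain, I will subtract cell area from field area to get cell-free area. Then I need three numbers. The percentage of degrading cells is 100 × cells with underlying spots ÷ all cells. Local activity is underlying spots ÷ degrading cells. Distant activity is outside spots ÷ cell-free area.

Which parts can I trust untried? The separate counts, the area correction and the blank are bookkeeping, and they hold for any cells. The biology is not established for fibroblasts, so I cannot assume mine make distant spots. Likewise, 24 hours works for the melanoma cells, but I must see whether it gives countable spots here. My first real coverslips can answer both questions.

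If the groups differ in distant activity, I will track live cells on the same gelatin, starting from the schedule that works in melanoma, every 10 minutes for 16 hours. Distant spots might come from protease on vesicles, or they might be footprints. If the group with more spots is faster, travel remains a confound. Similar speeds argue against greater travel, though stronger degraders could still leave more footprints.

Before suggesting secretion, I will run zymography and immunoblots on serum-free conditioned medium, loaded by cell count, then deplete the candidate protease and repeat all three readouts. That tests release and dependence without proving that released enzyme makes the spots.

I will go ahead with the blank included. If distant spots exceed it, I report both compartments. Otherwise I use the under-cell counts, noting that diffusely acting protease could go unseen.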